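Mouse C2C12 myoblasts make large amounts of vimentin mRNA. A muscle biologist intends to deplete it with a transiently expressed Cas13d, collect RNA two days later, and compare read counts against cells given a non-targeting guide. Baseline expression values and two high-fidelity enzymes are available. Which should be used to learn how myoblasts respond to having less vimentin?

Target binding activates Cas13d to cut bystander RNAs. Non-targeting guides activate nothing, so:

Measured change = knockdown response + bystander effect.

The last term grows with target abundance and depends on the enzyme. With DjCas13d it can span hundreds of genes despite intact rRNA, whereas hfCas13d usually shrinks it greatly at similar knockdown. Therefore, choose hfCas13d for targets in roughly the top 5%, even at slightly weaker depletion.

Because laboratories report mixed results, check an untargeted reporter with each enzyme. A targeting/non-targeting signal ratio reproducibly below one suggests bystander cutting.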